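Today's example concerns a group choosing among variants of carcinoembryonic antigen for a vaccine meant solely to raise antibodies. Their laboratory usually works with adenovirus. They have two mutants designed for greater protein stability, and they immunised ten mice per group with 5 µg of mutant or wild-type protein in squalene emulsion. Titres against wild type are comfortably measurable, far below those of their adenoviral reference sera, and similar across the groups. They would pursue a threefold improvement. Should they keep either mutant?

Before we accept a tie, we ask how the antigen reached the animal. A potent adenoviral vector can make a better design look ordinary, even over a series of dilutions. One possible reason, still unproven, is that each transduced cell keeps producing plenty of antigen however few cells you reach. In that situation, you would retest in a weaker format before discarding anything.

Now look at what these mice received. It was a fixed, small amount of protein. No transduced cells were supplying a surplus, and the titres had space to move in either direction. We can therefore analyse this experiment in the ordinary way.

First, convert each animal's titre to log10. Use the titres against wild-type protein throughout, since that is what the tumour carries.

Second, subtract the wild-type mean from each mutant's mean. Put a confidence interval around each difference, allowing for the fact that you are making two comparisons.

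Third, take antilogs, so that you have a fold ratio with lower and upper limits.

Fourth, hold those limits against the threefold target. An upper limit below three means that the mutant can go. An interval stretching from below one to above three means that the experiment was too imprecise to decide.

Fifth, if you need a repeat, use about 16(s/log10 F)² mice per group. Here s is the standard deviation of the log10 titres and F is three. If s were 0.4, you would need about twelve, plus a few for the multiple comparisons.

Finally, should a repeat reveal a reproducible winner, check its folding with conformation-specific antibodies and confirm that it is no worse in the intended vaccine. Otherwise, once a threefold gain is excluded, drop both mutants and continue with wild type. This group needs no additional delivery platform to make that decision.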